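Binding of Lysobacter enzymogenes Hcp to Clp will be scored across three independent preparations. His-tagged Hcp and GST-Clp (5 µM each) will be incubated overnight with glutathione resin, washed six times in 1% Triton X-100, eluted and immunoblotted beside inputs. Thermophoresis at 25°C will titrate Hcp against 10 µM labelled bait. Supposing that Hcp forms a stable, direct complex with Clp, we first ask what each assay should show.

A stable complex should survive washing and change the movement of labelled bait in a temperature gradient. Working backwards from a wrong conclusion, the feature that inputs and repeated preparations cannot examine is the GST tag. If both assays use GST-Clp, binding to GST could make them agree falsely. That would require an interaction strong enough to survive six detergent washes and give a saturable signal in solution. There is no particular reason to expect this of Hcp, and it would not remove the binding to Clp supposed here. GST alone in both assays is a simple check, and also reveals any Hcp retained on the resin after the overnight incubation.

A second possibility is a misleading affinity from a clean curve. With bait at 10 µM, a dissociation constant well below that concentration means that nearly all added Hcp binds until the sites fill. The midpoint then reflects bait concentration and stoichiometry. This is plausible for a stable complex, but it limits the affinity estimate without obscuring binding.

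Both assays should therefore be positive. The pull-down should show His-tagged Hcp in the GST-Clp eluate in all three preparations, with little or none retained by GST alone. Thermophoresis should show a concentration-dependent change that plateaus once Hcp sufficiently exceeds the available sites. The curve should be fitted with the quadratic binding equation, bearing in mind that Hcp forms hexamers. A sharp break would give only an upper limit on the dissociation constant, and measuring it would require much less bait.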